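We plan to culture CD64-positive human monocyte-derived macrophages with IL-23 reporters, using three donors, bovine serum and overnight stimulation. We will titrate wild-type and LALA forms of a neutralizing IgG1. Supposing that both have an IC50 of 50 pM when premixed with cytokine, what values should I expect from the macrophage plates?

You are carrying a number from a test where binding happens beforehand into one where the target keeps arriving from a neighbouring cell. That probably makes any inhibitor's task harder, although one tethered to the secreting cell may compensate.

Your macrophages can tether the wild type through CD64, but not LALA. If you assume that LALA stays at 50 pM and wild type improves, both predictions could be much too low.

With THP-1 producers, wild type only holds its soluble-assay potency, while the silenced IC50 climbs about tenfold. For macrophages that is a suspicion, so provisionally plan on 50 pM for wild type and 250 to 1,000 pM for LALA. To settle it, run twelve threefold dilutions from 100 nM, both in co-culture and premixed with each donor's conditioned medium, and calculate each antibody's shift from its own baseline.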